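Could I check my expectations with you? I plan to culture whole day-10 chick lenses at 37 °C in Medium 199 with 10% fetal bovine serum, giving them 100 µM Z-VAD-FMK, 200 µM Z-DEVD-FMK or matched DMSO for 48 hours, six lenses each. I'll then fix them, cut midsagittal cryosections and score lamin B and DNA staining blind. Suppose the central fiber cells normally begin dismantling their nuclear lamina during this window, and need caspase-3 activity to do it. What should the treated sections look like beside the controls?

Let's start with the chain we're assuming: caspase-3 becomes active in the central fibers, the lamina is dismantled, and the nuclei lose their structure. Z-VAD-FMK blocks caspases broadly and Z-DEVD-FMK blocks caspase-3 and its relatives, so both should interrupt that chain, provided they reach the center.

Could the capsule and outer cells keep them out? The capsule passes molecules much larger than these peptides, and the usual cell-permeable forms cross membranes. We need to cover roughly half a millimeter to a millimeter, which, even allowing for slow movement through tissue, should take hours to perhaps a day. We're also supplying a large reservoir at high concentration, and inhibition is irreversible, so it accumulates even if the core sees only a small fraction of the dose. Access would have to be almost completely blocked to hide the effect, and that seems unlikely.

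We should also ask whether the controls will change enough to give us a contrast. We finish at about the equivalent of day 12, when nuclear breakdown is only starting. Since we're granting that lamina dismantling begins in this window, that limits the size of the affected zone without removing the difference. We just need to score the very center of truly midsagittal sections.

So we should expect the DMSO lenses to show a small central group of nuclei with faint, broken or missing lamin B rims, often around condensed or marginated DNA. With either inhibitor, more of those central nuclei should keep a continuous lamin B rim enclosing their DNA. The DNA difference will probably be subtler, because wholesale DNA loss comes later and some condensation can occur without caspases. The epithelium and outer fibers should have intact rims in all three groups.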